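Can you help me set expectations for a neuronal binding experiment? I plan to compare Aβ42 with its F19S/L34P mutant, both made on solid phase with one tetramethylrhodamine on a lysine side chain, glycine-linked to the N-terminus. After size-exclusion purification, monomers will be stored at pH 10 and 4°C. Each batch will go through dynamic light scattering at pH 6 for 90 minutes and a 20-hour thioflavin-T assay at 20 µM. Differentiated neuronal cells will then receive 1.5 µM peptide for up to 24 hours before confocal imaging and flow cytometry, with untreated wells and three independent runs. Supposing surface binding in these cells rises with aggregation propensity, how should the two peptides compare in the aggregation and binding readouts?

Following the peptide from the column, cold storage at pH 10 should keep both preparations largely monomeric until dilution. At pH 6, near its isoelectric point, wild-type Aβ42 assembles readily, whereas F19S and L34P disrupt the two hydrophobic segments that drive assembly.

The dye could alter that behaviour, but to erase the contrast it would have to stop wild type aggregating or rescue a severely disabled mutant. Both are unlikely with the same single label tethered to the flexible N-terminus. It may shift rates and aggregate sizes, but should preserve the ranking.

At detection, rhodamine can absorb thioflavin-T emission and quench itself in aggregates, so some wild-type signal may be lost. That should compress the difference without reversing it, and light scattering provides an independent check. By 24 hours, some peptide will also be inside cells. Flow cytometry counts that too, but confocal imaging can distinguish it from surface label.

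I would expect wild type to form large scattering particles within 90 minutes and become thioflavin-T positive by 20 hours, while the mutant stays small and near baseline. On your assumption, wild type should give increasing, patchy surface staining and a clear flow shift, with the mutant close to untreated cells apart from modest fluid-phase uptake.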